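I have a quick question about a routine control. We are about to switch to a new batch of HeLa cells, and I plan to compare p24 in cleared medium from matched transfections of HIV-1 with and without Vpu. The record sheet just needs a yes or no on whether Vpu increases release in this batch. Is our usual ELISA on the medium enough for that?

Yes, it is enough. You would need more if you were stating how many fold particle release changes, because the ELISA also picks up free p24 and pellets can give a larger ratio than medium. That gap differs between labs, so check it yourself if you ever need such a number.

Your sheet asks only for the direction, and cleared medium is sufficient to show that Vpu increases release from HeLa cells. Run your usual ELISA with replicates, and record a yes if p24 is consistently higher with Vpu.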